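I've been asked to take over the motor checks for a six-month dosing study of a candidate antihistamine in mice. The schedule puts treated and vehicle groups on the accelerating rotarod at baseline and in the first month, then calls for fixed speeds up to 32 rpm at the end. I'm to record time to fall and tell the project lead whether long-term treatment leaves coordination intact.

What could I say if the groups tie? By month six, all these mice will know the rod, and I can't assume that five months off erases that. Equal practice sounds reassuring, but experienced Pgc1α SINE knockouts tie with equally experienced controls at every fixed speed and still do worse when they first meet a rod that changes direction. A tie could leave my question unanswered.

That pattern belongs to one mutant line, and carrying it over to a drug is an extrapolation. Still, it gives me the first thing to try. I need two trials per mouse at 10 rpm, switching direction roughly every 15 seconds and ending at a fall or at 5 minutes. As a check on whether the tasks disagree here too, I'll rerun the accelerating protocol that week, at the same interval after dosing.

My summary must list every previous rod session beside any null result. If treated mice struggle only with the switches, that still goes in as a motor finding.

I'll book the extra rig time today and withhold "coordination intact" until they have passed the new task.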